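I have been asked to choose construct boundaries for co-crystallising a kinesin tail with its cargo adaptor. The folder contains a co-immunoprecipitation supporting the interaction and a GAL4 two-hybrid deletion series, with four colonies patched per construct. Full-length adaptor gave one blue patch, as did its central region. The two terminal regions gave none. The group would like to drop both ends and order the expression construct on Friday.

Dropping the ends means trusting two negatives, so I should check what those are worth. Even the full-length protein failed in three patches. A real interaction can switch on the reporters in just 5–20% of co-transformants, and at 10%, four colonies will all be blank with probability 0.9^4, about two times in three. I could be cutting off a binding site. Neither a western blot nor a strong positive control would warn me, and mixing colonies would only blur the few responders into weak growth.

The order has to wait until I have done the following.

First, I will measure the responding fraction, p, for full-length adaptor using 100 separate colonies from medium lacking tryptophan and leucine. A 95% chance of seeing a responder takes at least ln(0.05)/ln(1 − p) colonies, or 59 at 5%. Since a negative means discarding a region, I will use 100 per fragment, or more if the formula demands it.

Each colony gets its own light patch on a grid that also lacks histidine and adenine and contains X-α-Gal, plus a patch on plasmid-selection medium to check viability. Both empty-vector controls get the same numbers and handling.

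I will read everything on one day, three to five days later, recording growing blue patches over viable colonies. Then I will compare each construct with its controls by Fisher's exact test, adding colonies if the count is borderline. An excess that returns after a fresh transformation counts as an interaction, even with most patches blank. Zero in 100 goes down as "not detected", with a 95% upper bound near 3%.

I do not know how common such low fractions are, since the evidence for them is narrow. They do not measure affinity either, so I will not simply choose the highest scorer. I will confirm the candidate regions by pull-down with bacterially expressed proteins, and then set the boundaries.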